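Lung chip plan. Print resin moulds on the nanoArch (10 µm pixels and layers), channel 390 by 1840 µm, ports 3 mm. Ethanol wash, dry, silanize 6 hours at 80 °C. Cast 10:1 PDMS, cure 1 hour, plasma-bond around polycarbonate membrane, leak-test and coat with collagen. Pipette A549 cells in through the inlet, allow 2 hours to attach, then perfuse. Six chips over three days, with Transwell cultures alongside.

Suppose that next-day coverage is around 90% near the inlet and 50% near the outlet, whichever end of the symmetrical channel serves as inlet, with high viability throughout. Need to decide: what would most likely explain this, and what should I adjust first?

The most informative observation is that the gradient follows whichever end serves as inlet. Printing error could alter the channel, but one or two 10 µm steps amount to only about 3–5% of its smaller dimension. Moreover, a taper or other mould defect would stay with one physical end, so it cannot explain this pattern.

Downstream depletion of nutrients or oxygen would follow the flow direction. However, it would need to cost the outlet cells nearly a full doubling, or much of their spreading, within one day. With fresh medium perfusing, gas-permeable PDMS and high viability throughout, an effect that large is unlikely.

Uneven delivery during seeding fits much better. A549 cells settle at roughly 5 µm per second, so they can fall through a 390 µm channel in about a minute. The channel holds only about 0.7 µL per millimetre of length, whereas a 3 mm port holds about 7 µL per millimetre of depth. A small or slow injection therefore leaves many cells in and near the inlet, while the far end receives suspension that has been depleted by settling or diluted by liquid already present. The two-hour attachment period then fixes that distribution in place.

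The likeliest explanation is thus a seeding gradient, and loading should be adjusted first. The cells should be resuspended immediately before each chip and introduced in one smooth stroke lasting a few seconds, using enough suspension to cover the inlet dead volume plus roughly two to three channel volumes. The port levels should then be equalized and the chip kept horizontal. Imaging both ends immediately after loading and again before perfusion will confirm whether delivery is even. Cell concentration should be raised only if coverage is then uniform but sparse, and the moulds need no change.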